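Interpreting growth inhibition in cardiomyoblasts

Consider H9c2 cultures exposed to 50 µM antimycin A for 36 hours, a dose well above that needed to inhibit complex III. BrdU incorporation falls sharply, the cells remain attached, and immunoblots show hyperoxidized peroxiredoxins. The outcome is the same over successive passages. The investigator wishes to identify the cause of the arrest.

The assignment of cause requires replication across manufacturing lots. Antimycin is a fermentation-derived mixture, and one preparation may arrest these cells while others produce equal hyperoxidation with little effect on growth. Excess dose can expose additional activities, which repeats from one bottle faithfully reproduce.

Run about three lots, from two or more suppliers, together with vehicle. Verify inhibition by oxygen consumption and report doublings, log2(final count/initial count), for each. Attribute arrest to complex III only if all inhibiting lots agree. Proliferation during a continuous respiratory block shows that the block is insufficient.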